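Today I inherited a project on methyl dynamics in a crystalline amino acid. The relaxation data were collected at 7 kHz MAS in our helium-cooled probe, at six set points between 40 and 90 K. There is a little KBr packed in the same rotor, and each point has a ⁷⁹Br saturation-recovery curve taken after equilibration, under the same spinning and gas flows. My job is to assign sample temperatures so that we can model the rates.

Is bromine T1 enough by itself? I would doubt it for fast spinning near room temperature. There it changes by only about 0.5% per kelvin, can differ from the KBr shift thermometer by around 10 K, and can enlarge a span by half while apparently following the set points. That isn't seen everywhere, so in that regime I'd check the probe by measuring both against methanol.

These runs, though, are at 40–90 K, comfortably inside the relation's calibrated range of roughly 20–296 K. By the formula, T1 changes by nearly 3% per kelvin at my warm end and over 8% at my cold end. A 2% error therefore costs less than a kelvin. The weak sensitivity that would worry me is absent, and T1 is usually the better KBr thermometer in this cold. I'll use it in the ordinary way.

1. I'll fit each recovery to M(t) = M∞ − A exp(−t/T1). I expect about 9.5 s at 40 K and 0.9 s at 90 K, so I'll confirm that the longest delays reach the plateau and look over the residuals.
2. I'll solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ numerically, with T1 in seconds and T in kelvin. The function falls steadily, so each measurement has just one solution.
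3. I'll convert the upper and lower bounds on each T1 to get the fitting uncertainty in temperature.
4. I'll pair those temperatures with the methyl rates. The KBr shared the rotor, speed and flows, so its reading already includes frictional heating.
5. I'll state in the methods that temperatures came from internal KBr by ⁷⁹Br T1, and give the equation and spinning rate.

No additional calibration run is needed, and I can start fitting this afternoon.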